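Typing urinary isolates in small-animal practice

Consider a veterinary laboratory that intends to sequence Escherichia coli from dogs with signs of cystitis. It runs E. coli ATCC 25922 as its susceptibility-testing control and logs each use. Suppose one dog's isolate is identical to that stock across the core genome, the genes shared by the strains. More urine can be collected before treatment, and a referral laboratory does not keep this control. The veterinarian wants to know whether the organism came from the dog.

Check the handling history and have fresh urine cultured by the referral laboratory before assigning an origin. In the Salmonella Typhimurium ATCC 14028 lineage, field isolates with no known laboratory link often match stocks exactly. Whether E. coli controls behave similarly is unsettled, but if they do, rejecting this result could leave a real infection untreated.

Establish whether the control and urine were handled together, and ask about the dog's contact with laboratories, waste, food and other animals. Resequencing the original isolate cannot exclude earlier contamination. If sequencing confirms the same strain in fresh urine, accept its presence and investigate exposures. If it fails to grow and handling overlapped, suspect contamination and audit the batch. Otherwise, leave the source unresolved.

A student might ask, "What causes the Salmonella matches, and must that be true here for this advice to work?" Descendants living outside laboratories are the likely explanation, though some matches trace to laboratory errors or exposure. The advice does not depend on it, because independent culture tests this particular dog. Send the urine and keep the dog as a provisional case meanwhile.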